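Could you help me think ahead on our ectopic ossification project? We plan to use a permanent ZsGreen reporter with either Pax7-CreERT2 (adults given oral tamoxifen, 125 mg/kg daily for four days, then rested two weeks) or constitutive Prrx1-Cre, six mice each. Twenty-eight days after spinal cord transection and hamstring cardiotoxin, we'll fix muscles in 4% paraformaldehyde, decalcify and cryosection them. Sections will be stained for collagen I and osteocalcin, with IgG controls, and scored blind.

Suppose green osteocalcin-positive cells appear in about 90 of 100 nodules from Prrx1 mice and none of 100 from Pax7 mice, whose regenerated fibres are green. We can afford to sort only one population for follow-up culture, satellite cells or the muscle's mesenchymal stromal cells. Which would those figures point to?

If I imagine sorting the wrong population despite clean controls, the weak step would be equating green with a particular cell of origin. IgG controls test the staining, but cannot tell me where Cre acted.

Could Prrx1-Cre switch on in injured satellite cells and take credit for their bone? If so, those same cells should also make green bone in the Pax7 mice, where they were permanently marked before injury. Green regenerated fibres show that the marking worked, and two weeks of rest leaves little tamoxifen to label new cells. Stray Pax7 labelling would in any case add green nodules, and there are none. Incomplete recombination could hide a rare contribution, but to reverse 90 against zero, nearly all the bone would have to come from a satellite subset that escaped labelling entirely. I find that very unlikely.

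My other concern is that constitutive Prrx1-Cre marks limb mesenchyme broadly, including periosteum and tendon as well as muscle stroma. For that to spoil the sort, most bone-forming cells would have to arrive from outside the muscle. That is conceivable for growths continuous with the femur or a tendon insertion, which the sections should reveal. For nodules within injured muscle, the resident stromal cells are a much likelier source, since they are already there and expand strongly after cardiotoxin. This breadth limits how precisely I can name the progenitor, but it gives no support to satellite cells, which come from the somites rather than limb bud mesenchyme.

I would sort the mesenchymal stromal cells, for example as ZsGreen-positive, PDGFRα-positive, Sca-1-positive cells lacking CD31, CD45 and integrin α7. Your figures point to that lineage as the main source of the osteoblasts, with satellite cells regenerating muscle and making little or no direct contribution to bone.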